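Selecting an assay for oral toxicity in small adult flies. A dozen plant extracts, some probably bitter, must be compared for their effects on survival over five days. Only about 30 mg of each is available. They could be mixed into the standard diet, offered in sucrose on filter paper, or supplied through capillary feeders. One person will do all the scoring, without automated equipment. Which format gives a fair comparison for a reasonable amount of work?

Use capillary feeders, because they need little extract and measure intake. With diet or filter paper, flies starving to avoid a bitter extract can look poisoned.

Start with 1 and 10 mg/mL in 5% sucrose, using four vials of five same-sex flies per dose, each with two 5 µL capillaries and a 1% agar base for water. Replace capillaries and score deaths and intake daily. This takes under 5 mg per extract.

Run four blocks, each containing every treatment, plus solvent-matched sucrose, water-only and fly-free evaporation controls, in a humid box. Deaths despite normal intake, or faster than on water alone, indicate toxicity.

If that is too much handling, screen on small filter discs with blue dye to confirm feeding, then retest the hits in capillaries.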